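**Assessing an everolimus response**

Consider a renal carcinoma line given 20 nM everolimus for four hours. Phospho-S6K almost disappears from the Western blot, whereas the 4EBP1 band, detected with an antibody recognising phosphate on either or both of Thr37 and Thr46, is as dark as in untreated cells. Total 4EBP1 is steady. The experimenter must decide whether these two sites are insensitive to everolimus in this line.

Use that antibody to capture digested 4EBP1, and quantify its singly and doubly phosphorylated peptides separately by mass spectrometry. The blot adds them together, so conversion of double to single may leave it flat despite inhibition.

Label control cells light and treated cells heavy by SILAC, combine equal protein, and digest without splitting the sites or damaging the epitope. After capture, divide each form's heavy/light ratio by that of an unmodified 4EBP1 peptide captured separately. Masking cannot be assumed, but a drop in the double form shows that the sites respond.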